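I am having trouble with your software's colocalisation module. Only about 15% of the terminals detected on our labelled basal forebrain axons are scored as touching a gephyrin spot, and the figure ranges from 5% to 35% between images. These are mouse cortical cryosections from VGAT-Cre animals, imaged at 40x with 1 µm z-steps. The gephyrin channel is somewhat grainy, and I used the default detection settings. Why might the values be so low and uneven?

My best bet is that gephyrin puncta are being detected unreliably. They are only about 0.2 to 0.5 µm across, so 1 µm steps can miss them, and default thresholds on a grainy channel give different results in each image.

Overlay the detections on your best and worst images and score about 50 terminals in each by eye. If visible puncta are missed, check the pixel calibration, smooth lightly and threshold against local background. If they are detected but not paired, allow an edge-to-edge gap of about 0.2 µm, since gephyrin sits beside the terminal.

If you can't see clear puncta, reimage one section with a 63x/1.4 oil objective, 70 to 90 nm pixels, 0.2 to 0.3 µm steps and line averaging. If it stays grainy or fades with depth, try citrate retrieval, longer primary incubation or shorter fixation. With a mouse primary, a subclass-specific secondary reduces background.

Some of the shortfall may be real, because not every swelling is a synapse, and VGAT-Cre can also label cholinergic neurons, whose varicosities often lack conventional contacts. Stain for VGAT and use neighbouring inhibitory terminals as a positive control, rotating the gephyrin channel 90 degrees to estimate chance pairing. If most neighbours have partners while yours remain low, the difference is probably biological.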